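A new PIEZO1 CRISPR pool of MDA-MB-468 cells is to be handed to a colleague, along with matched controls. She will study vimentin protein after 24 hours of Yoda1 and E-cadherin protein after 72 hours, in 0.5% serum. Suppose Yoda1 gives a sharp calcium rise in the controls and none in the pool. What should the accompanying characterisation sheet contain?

For each endpoint, let C be Yoda1 minus vehicle in controls, and K the same difference in the pool. Editing removes C − K, so only that is creditable to PIEZO1.

Each endpoint has its own K. In this line, pooled knockout abolishes the calcium response while only partly reversing both protein changes. Slow effects often vanish elsewhere, and laboratories' results differ, so K must be measured.

Pools can retain functional alleles, leaving nonzero K unassigned. Before declaring it off-target, try validated null clones and look for persistence. Put C and K on the sheet for both proteins, at her dose and times.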